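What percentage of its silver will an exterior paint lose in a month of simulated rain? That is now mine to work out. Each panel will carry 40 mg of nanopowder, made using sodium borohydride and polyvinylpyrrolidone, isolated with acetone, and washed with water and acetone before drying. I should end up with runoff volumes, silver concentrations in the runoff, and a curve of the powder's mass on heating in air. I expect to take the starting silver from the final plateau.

My answer is a ratio, and its weak point is the denominator. Silver powder from this route still contains sodium borate after washing. Heat drives off the salt's water but leaves the rest on the pan, so the plateau is a ceiling on silver. Using it would inflate the starting amount and make the paint seem to hold its silver better than it does.

Before any powder goes into paint, I'll reserve some. One portion goes for Cu Kα X-ray diffraction, where I'll look below silver's 38° peak for the borate phases borax and tincalconite. That can identify the salt, but it won't count polymer or anything else noncrystalline.

Another portion gets weighed, digested in nitric acid and analyzed for silver by plasma emission. Silver mass divided by portion mass gives the fraction f, so each panel starts with 40 × f mg.

Released silver is concentration times volume, summed over the runoff collections and expressed in milligrams. I'll report the percentage lost as 100 × released silver ÷ (40 × f).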